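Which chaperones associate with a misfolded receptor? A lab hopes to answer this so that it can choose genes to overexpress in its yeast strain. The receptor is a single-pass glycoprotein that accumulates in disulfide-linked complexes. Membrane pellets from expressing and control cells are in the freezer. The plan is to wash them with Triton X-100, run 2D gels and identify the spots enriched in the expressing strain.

A partner can form a spot only if it reaches the strip. Roughly, spot intensity is proportional to amount present × fraction dissolved × fraction focused.

The gene list therefore depends on the fraction dissolved, which the planned wash can sharply lower. Triton can enlarge membrane-embedded aggregates, probably through contact between exposed transmembrane segments, until reducing focusing buffer fails to dissolve them. The clarifying spin then removes the receptor and any partners trapped with it. The best candidates could be missing from a clean-looking gel.

It follows that membranes should first meet detergent together with denaturant and reductant. Wash without detergent or not at all, and avoid high salt, which can strip chaperones. Extract for an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Centrifuge at 16,000 × g for 45 minutes at 20°C.

Because the evidence is slim, blot equal proportions of supernatant (S) and SDS/DTT-boiled pellet (P), and calculate receptor recovery as S/(S + P) before picking spots. Even with good recovery, very basic partners may require non-equilibrium pH gradient electrophoresis.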